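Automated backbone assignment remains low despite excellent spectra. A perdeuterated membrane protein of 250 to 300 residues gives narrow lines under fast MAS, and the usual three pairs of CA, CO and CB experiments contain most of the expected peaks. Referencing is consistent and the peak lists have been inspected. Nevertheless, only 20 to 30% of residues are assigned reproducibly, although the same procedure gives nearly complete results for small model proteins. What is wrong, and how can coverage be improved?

The likeliest problem is ambiguity, which at this size often calls for one more pair of linking spectra. The three pairs of 3D experiments are joined through their shared amide H and N shifts, and with 250 to 300 residues many amides coincide even with narrow lines. Carbon shifts also cluster, especially in helices rich in Leu, Val, Ile and Ala, so many assignments score equally well. The other main candidate is missing stretches, from incomplete amide back-exchange or mobile loops, which extra dimensions cannot recover.

To distinguish these, simulate peak lists from predicted shifts with realistic scatter and run the same procedure. Poor results from complete lists implicate ambiguity or the search itself. Good results suggest gaps in the real data, so count how many spin systems have all six peaks.

I would proceed in this order:

1. Add one complete pair, which may roughly double coverage, though the gain will vary between proteins. If sensitivity allows, record the 4D (H)COCANH and (H)(CO)CACONH, so each link rests on CA and CO shifts known to belong together. Allow roughly a week each with non-uniform sampling, and check sensitivity on a first plane. Otherwise, the 3D (H)N(CA)(CO)NH and (H)N(CO)(CA)NH connect neighbors without relying on carbon matching. A 4D HNNH version or, with exceptional sensitivity, 5D projection experiments are alternatives.

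2. Tune the calculation meanwhile. Start near 0.07 ppm for H and 0.4 ppm for C and N, tightening to 0.03 to 0.05 and 0.2 to 0.3 ppm if peak positions agree that well. Correct for deuterium isotope shifts, and increase the search effort. Use at least 20 runs and accept shifts on which 80% agree.

3. Supply independent information. Fix manually verified stretches, add predicted shifts as loose priors, and include amide contacts from an RFDR spectrum together with a structural model.

4. Rerun with subsets of the lists to see whether coverage is leveling off, since spectra beyond that pair may add little. Once it does, check every automated stretch and extend by hand.

5. Address gaps with another sample. If the transmembrane core is missing, refold in H2O, express in H2O with deuterated nutrients, or use protonated protein at 100 kHz or above.

If coverage still stalls, one or two amino acid selective labeling schemes provide anchors. Treat 70 to 80% after manual work as a good outcome at this size.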